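A worm geneticist would naturally assume that a stock-center mutant reveals what its gene does. Yet the distributed C. elegans ceh-17 strain sleeps about normally around moulting, and shows a deficit only after crossing to wild type. Its background conceals the effect. Measuring more worms merely describes that stock's peculiarity more precisely.

Consider a worked case in sampling design.

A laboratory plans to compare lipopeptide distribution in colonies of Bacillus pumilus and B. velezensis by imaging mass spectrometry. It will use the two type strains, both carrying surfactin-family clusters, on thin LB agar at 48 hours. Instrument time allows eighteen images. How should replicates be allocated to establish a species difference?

All replicates of each species would descend from one stock, and repeat whatever is unusual about it. Colonies here correspond to individual worms, and the species claim to the claim about the gene. The B. pumilus type strain lacks detectable pumilacidin in ordinary extracts, so its images will probably suggest, wrongly, that the species makes none. The cause is unknown, and independent isolates must take the place of outcrossing.

Because Bacillus reference strains may lack lipopeptides that their genomes predict, screen strains chemically before allocating images. Include a verified producer, extract cell surfaces with 50% acetonitrile containing 0.1% trifluoroacetic acid, and seek pumilacidins around m/z 1050–1150. Supernatants are a poor screen, commonly showing bacillibactin but little pumilacidin. Then image, for example, three colonies from each of three strains per species, including that producer, and annotate each strain separately.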